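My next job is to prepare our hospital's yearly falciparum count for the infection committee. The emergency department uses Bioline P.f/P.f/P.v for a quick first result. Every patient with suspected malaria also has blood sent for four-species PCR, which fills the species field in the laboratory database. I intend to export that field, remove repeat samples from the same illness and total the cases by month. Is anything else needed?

The kit's name makes me pause, because some malariae and ovale infections show only its falciparum pLDH line. That matters when someone copies the species from the cassette, since those patients then swell the falciparum total. Experience of this varies from lab to lab, so if our count depended on the lines, I would check our lots against PCR-typed infections and hold such cases as unresolved until they were identified.

But where does my species field come from? PCR fills it for every suspected case, and the assay distinguishes all four species. A patient with malariae is already listed under malariae, whatever appeared on the strip in the emergency department. A falciparum patient with no HRP2 line is already listed under falciparum. The rapid test has no route into my numbers, so there is nothing to recode, and a lot check could not change the answer.

I will export the field, keep one record per illness, include mixed infections containing falciparum and send the committee the monthly totals.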